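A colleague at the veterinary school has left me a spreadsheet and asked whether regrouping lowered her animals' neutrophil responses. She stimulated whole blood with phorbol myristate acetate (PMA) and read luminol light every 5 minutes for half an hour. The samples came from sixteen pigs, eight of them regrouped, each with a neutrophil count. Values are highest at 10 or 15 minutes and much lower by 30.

Curves like these form as neutrophil oxidant production builds and then subsides, so the recording has to outlast the peak. That would worry me with horse blood, which peaks around 50–60 minutes with about 0.9 µM PMA at 37.5 °C and needs at least 90 minutes of readings.

These are pigs, though, and their signals have already risen and fallen. Her half hour is adequate. I'll divide by the neutrophil counts and compare the groups as usual, using a mixed model with a random intercept per pig and autoregressive errors.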